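A short regulatory reading frame upstream of a plant gene sometimes turns up spliced onto the main coding sequence. Searches that dismiss every fused candidate as a protein fragment therefore lose real regulators. Asking how often it is fused works better.

Genome modellers likewise discard rare contacts between chromosomes as noise, although together those contacts position the chromosomes in the nucleus. In both, I see a sharp boundary drawn around familiar examples, with one kind of real case left outside.

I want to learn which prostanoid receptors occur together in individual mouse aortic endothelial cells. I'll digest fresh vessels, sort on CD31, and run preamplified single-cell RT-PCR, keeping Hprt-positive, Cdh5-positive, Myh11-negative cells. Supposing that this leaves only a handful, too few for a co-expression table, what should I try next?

My definition also condemns on a single detection, so any true cells sharing that trait would vanish as a group. Myh11 is my fused transcript: sparse evidence says all aortic endothelial cells can carry a little, source unknown. A tighter sort could leave me just as empty-handed.

So I'll ask how much Myh11 there is. I have no established cutoff to borrow. I'll profile smooth muscle from the same aortas and try a cutoff halfway between the two median Cts, if that lands in a clear gap. Cdh5-positive cells with later or absent signals stay, and overlaps get flagged. Before tabulating receptors, I'll check that the keepers express Gpr116 and Eltd1, with the muscle genes Lgr6 and Mrgprf low or absent.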